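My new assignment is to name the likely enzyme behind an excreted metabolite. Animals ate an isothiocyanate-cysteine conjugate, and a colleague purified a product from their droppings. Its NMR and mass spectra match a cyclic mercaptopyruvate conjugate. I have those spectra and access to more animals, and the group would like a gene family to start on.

The missing cysteine nitrogen tempts me to say aminotransferase, but it could have left at the bench. A 4-amino analogue can spontaneously become this compound during purification. I will therefore search fresh crude extract by LC-MS for an earlier reversed-phase peak, 0.984 Da lighter, and then feed [¹³C₃,¹⁵N]cysteine conjugate. If that peak gains four daltons, the nitrogen stayed, and I will prioritize enzymes that oxidize amino groups. If it is missing even from fresh samples and brief incubations, and turnover requires a keto acid, I will pursue aminotransferases.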